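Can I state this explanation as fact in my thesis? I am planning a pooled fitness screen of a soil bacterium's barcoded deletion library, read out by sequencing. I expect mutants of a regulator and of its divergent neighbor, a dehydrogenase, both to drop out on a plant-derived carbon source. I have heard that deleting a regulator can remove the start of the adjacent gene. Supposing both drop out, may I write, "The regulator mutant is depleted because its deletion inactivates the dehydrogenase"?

Not from barcode counts. Both mutants could drop out because the regulator activates the dehydrogenase, or because both deletions damage the dehydrogenase. More reads or replicate pools will not separate those explanations.

The overlap does occur in the E. coli Keio strain JW5849, whose yqhC deletion removes the start of yqhD. That is a reason to check your library, though one locus says nothing about how often it happens.

1. Locate the deletion by aligning the construction primers' homology arms to the parent genome, or by sequencing both cassette junctions in the isolated mutant.
2. Search both strands of that interval for neighboring coding sequence, promoters, ribosome binding sites and regulator binding sites. If all are spared, interpret the mutant normally, with a cassette control.
3. If the dehydrogenase or its control region is affected, describe the fitness defect as that of a combined disruption. Removing the cassette will not bring the DNA back.
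4. Make a narrower deletion within the regulator, preserving the intergenic region, and sequence its junctions. With poorly defined control elements, you can make one version beginning just after the start codon and another farther in.
5. Grow it on your carbon source alongside the parent, the library mutant, a dehydrogenase knockout, an unrelated knockout with the same cassette, and knockouts of any co-regulated genes.
6. Supply the regulator alone on a plasmid. That should rescue the clean deletion, but cannot restore a damaged dehydrogenase gene.

Once mapped, the missing DNA can be stated as fact. Inactivation through loss of the promoter and start codon is very likely, but remains an inference. Nor would an overlap disprove regulation: YqhC really does regulate yqhD.

So map first, and for such an overlap write: "This deletion also removes the dehydrogenase promoter and start codon, very likely inactivating the gene. We therefore treat the strain as a double mutant."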